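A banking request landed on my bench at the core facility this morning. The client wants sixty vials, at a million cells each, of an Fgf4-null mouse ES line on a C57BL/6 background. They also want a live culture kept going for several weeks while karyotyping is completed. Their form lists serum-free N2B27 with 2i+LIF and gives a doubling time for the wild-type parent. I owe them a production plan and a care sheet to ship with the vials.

Ordinarily I would copy the parent's conditions. This genotype makes me stop, because Fgf4-null cells can lose much of their growth rate when kept for long in serum-free 2i+LIF, MEK inhibitor notwithstanding. That knowledge comes from subclones of a single parental line, so I cannot be certain it applies here.

I will propose fibronectin and 2i+LIF containing 10% fetal bovine serum from the first plating. A small serum-free sister culture, counted for the whole job, will show whether this background is affected.

For the delivery date, I need the mutant's own doubling time. That is t × ln(2)/ln(F), where t is the passage interval and F is harvest divided by input. Going from one million to sixty million takes about six doublings.

If the client insists on a serum-free bank, I will freeze early, split gently, quote a longer turnaround and hold a backup in serum.

The care sheet will tell recipients to maintain the line with serum and withdraw it a day or more before any assay, because it can obscure signals the cells make themselves.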